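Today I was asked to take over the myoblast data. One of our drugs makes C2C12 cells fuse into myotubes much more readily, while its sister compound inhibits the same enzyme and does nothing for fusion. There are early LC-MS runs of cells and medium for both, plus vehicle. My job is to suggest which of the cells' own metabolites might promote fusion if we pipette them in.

Each cellular reading is what remains after synthesis, uptake, consumption and export. A fusion signal could therefore drop because it is leaving, so I must keep both directions.

What matters most is whether a metabolite moves with our drug while staying at vehicle level with the sister compound. Those go first, however modest the shift. I will then integrate all candidates in the unthresholded medium traces, where diluted exports can hide, promoting risers without dropping absentees.

Export is only a lightly supported guess, so I will check the exact molecules in a fusion dose series.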